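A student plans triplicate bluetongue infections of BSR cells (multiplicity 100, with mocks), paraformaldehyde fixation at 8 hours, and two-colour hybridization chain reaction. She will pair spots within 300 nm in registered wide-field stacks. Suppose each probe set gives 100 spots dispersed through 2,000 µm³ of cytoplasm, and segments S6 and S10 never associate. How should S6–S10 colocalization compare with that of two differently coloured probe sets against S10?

Hybridization chain reaction grows a fluorescent polymer where probes bind, so each detected RNA appears as a spot. Two probe sets against different parts of S10 label the same molecule, and their spot centres should fall within 300 nm after registration. Unassociated segments pair only by chance.

Could a multiplicity of 100 crowd the cell enough to make chance pairing common? The spot density settles this. One hundred spots in 2,000 µm³ is 0.05 per µm³, and a sphere of radius 0.3 µm holds about 0.11 µm³. Each S6 spot therefore has roughly a 0.6% chance of having an S10 neighbour. Even allowing a generous 1 µm above and below for the poorer axial resolution of wide-field imaging raises this to only about 3%. Since the spots are dispersed, crowding is negligible.

S6–S10 colocalization should therefore be near zero, around one pair per cell or fewer. The two S10 probe sets should colocalize far more, probably for most spots, falling short of 100% because each set misses some molecules.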